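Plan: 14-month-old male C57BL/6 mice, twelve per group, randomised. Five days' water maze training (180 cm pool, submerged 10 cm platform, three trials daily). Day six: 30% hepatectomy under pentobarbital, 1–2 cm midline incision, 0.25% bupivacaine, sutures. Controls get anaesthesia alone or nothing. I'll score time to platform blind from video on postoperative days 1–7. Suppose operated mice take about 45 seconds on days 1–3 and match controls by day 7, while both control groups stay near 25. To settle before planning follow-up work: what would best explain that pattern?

Let's start with what the controls tell us. Anaesthesia-only mice match untouched mice, so pentobarbital alone doesn't explain the delay. We have an effect of the operation that fades within a week. Since latency is path length divided by speed, the operated mice are either travelling farther or moving more slowly.

Could a sore abdomen simply slow them down? The bupivacaine will have worn off by day 1, so some pain and weakness are plausible. But to turn 25 seconds into 45 along the same route, speed must fall by about 44%, and stay there for three days. Taking roughly 20 cm/s as normal, we would need about 11 cm/s, which is a visibly struggling or frequently floating mouse. A 30% resection through a small incision is generally well tolerated, and water strongly motivates swimming. As a rough estimate, we might allow 10–20% slowing, greatest on day 1. That takes us to 28–31 seconds and leaves most of the gap unexplained.

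Could the smaller liver prolong sedation in a way the anaesthesia controls miss? It might add some hours, but with 70% of the liver remaining, neither drug carryover nor hepatic encephalopathy is likely to produce a steady deficit through day 3.

So our best explanation is a transient, surgery-induced impairment of spatial memory, with the mice searching less efficiently for a platform they had already learned, and perhaps a small motor contribution early on. Recovery by day 7 could reflect both resolution of the impairment and relearning during daily testing. Before the follow-up, we can extract path length and speed from the existing videos, expecting substantially longer paths at near-normal speed. Postoperative hippocampal inflammation is then a reasonable mechanism to test, although latency alone doesn't establish it.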